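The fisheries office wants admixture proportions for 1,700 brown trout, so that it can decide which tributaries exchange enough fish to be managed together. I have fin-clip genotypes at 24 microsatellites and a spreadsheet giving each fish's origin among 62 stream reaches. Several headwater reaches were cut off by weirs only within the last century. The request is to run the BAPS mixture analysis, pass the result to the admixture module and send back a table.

The admixture estimates will be conditional on the clusters I supply. If a small headwater population is absorbed into its neighbour, it cannot appear as a source, so I need to settle the partition first.

My instinct is to allow 20 clusters and accept any repeatable answer below that. But the maximum K also sets how finely BAPS divides the fish at the start. With 1,700 fish, small and slightly different groups get buried in large starting clusters, and the search may never extract them. Every replicate can miss the same ones.

I need a score to hold those runs against, so I will work in this order.

1. I will cluster groups, treating each reach as a unit, with ten runs at a maximum of 30. Arranging 62 units is a much easier search.
2. I will record the best log marginal likelihood (logML). A partition of reaches is also a partition of fish, so with identical fish, loci and model the scores compare directly.
3. I will cluster individuals in replicate. A best score below the reach score means that the search missed the optimum, however well the runs agree.
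4. I will raise the maximum through 100, 300, 500 and 800, continuing until the score matches or beats the benchmark and stops improving. A plateau below it does not count. Those settings rest on limited experience, so my scores decide where I stop.
5. If my version permits, I will also start an individual search from the best reach partition.
6. I will keep the highest-scoring partition, compare membership between the routes and check small clusters for siblings, which can score well without being populations.

Only then will I estimate admixture. The table will go out with the maxima tried and both levels' scores, and a note that the best partition found is not guaranteed to be the global optimum.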